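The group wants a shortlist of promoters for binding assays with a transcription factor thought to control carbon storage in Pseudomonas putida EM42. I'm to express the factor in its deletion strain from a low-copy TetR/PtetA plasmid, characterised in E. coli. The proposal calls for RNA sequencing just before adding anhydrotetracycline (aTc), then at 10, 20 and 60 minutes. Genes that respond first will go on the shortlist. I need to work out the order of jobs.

What catches my eye is that the plasmid was characterised in E. coli, while the whole shortlist depends on the factor being absent from EM42 at time zero. A TetR/PtetA cassette is known that obeys aTc in E. coli but is almost fully active without it in an EM42-derived strain. Low copy number doesn't prevent this.

If mine acts that way, direct and indirect targets will have responded long before my first sample. Adding aTc would change little, and I might shortlist genes responding to solvent or handling. I can't tell from the cassette's name, because labs disagree in their results and other Tet designs, some identically named, are inducible in P. putida.

So the first job is a reporter test.

1. I'll put GFP in place of the factor, keeping the same cassette and backbone.
2. I'll take three independent transformants of my deletion strain and three of E. coli, plus empty-vector cells of each.
3. I'll grow them for 2 h with and without 0.5 µM aTc, using the RNA experiment's medium for P. putida.
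4. I'll measure them by cytometry and calculate (induced − empty vector)/(uninduced − empty vector) for each host.
5. I'll confirm that E. coli induces, so that a bad plasmid or dead inducer can't explain a flat response.
6. I'll compare untreated P. putida with its empty-vector control. If it is bright, I have no dependable time zero, and a ratio near 1 would mean that the cassette is simply on.

Should it fail, I'll try a different or retuned regulator. I can't assume that will cure it, so each candidate gets the same test. Once I have a version that sits near background and rises strongly with aTc, I'll put the factor into it, add a solvent-only time course and book the sequencing.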